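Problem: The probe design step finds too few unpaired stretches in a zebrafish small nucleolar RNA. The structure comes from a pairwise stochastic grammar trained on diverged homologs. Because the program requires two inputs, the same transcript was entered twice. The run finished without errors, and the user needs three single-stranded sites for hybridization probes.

Likely cause: The grammar may have learned to treat conservation as evidence of pairing, and a duplicated input makes even loops look conserved. It then finds no more real pairs than single-sequence folding, while false ones hide usable sites.

Fix: Select probes after refolding with a homolog of about 55–80% identity. Lacking one, use the single-sequence grammar.

Check: Evidence across models is thin, so fold known structures both alone and duplicated. Unchanged sensitivity (correct/reference pairs) with lower positive predictive value (correct/predicted pairs) confirms overcalling.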